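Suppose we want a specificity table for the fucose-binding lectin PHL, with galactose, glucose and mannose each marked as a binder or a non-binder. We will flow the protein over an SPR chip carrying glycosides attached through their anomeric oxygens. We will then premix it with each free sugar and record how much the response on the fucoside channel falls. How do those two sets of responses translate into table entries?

Start from what generates each signal. A chip response requires a pocket that accepts both sugar and linker. PHL's galactose pockets bury the anomeric oxygen, so the tethered galactoside gives nothing.

The premix response depends on how many fucose sites remain open. For simple independent sites, that fraction is 1/(1 + [S]/K), where K is the dissociation constant of sugar S at those sites. Affinity elsewhere never enters the expression, and galactose has its own pockets.

Neither signal therefore measures its overall binding. In fact, free galactose and fucose both have a Kd near 1 mM. Nor can poor competition distinguish glucose, a low-millimolar ligand, from mannose, which is truly weak.

We need a signal that requires neither linker nor reporter, and heat of binding qualifies. Use isothermal titration calorimetry at 25°C, making twenty 2 µL injections of 20–50 mM sugar into 50 µM PHL in matched buffer. Subtract sugar-into-buffer heats and run fucose as the positive control. Fill the table with fitted Kd values, entering "no detectable binding over the tested range" only for titrations that stay flat at a second temperature.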